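Dear student,

Anyone testing pea protein gels would assume that the one that squashes most easily has the weakest network. But acid or calcium can thicken the starting mixture enough to hold air, and heating swells the bubbles. The gel is then probably soft because of its cavities, and its network may be sound.

Someone training mice to blink at a cue would likewise take scattered blink times for a faulty sense of timing. Yet a mouse that seldom responds has a record disproportionately filled with chance eyelid movements, so trials must be compared at similar blink sizes. Each researcher risks naming one property while measuring a mixture. I thought of both on reading your plan.

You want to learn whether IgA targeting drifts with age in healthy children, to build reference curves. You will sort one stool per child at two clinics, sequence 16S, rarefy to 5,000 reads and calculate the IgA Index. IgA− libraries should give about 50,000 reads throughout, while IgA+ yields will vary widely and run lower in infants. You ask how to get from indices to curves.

Notice that a feature of the measurement changes along the very axis you want to study. If the score responds to it, you get a trend with no biological change behind it. Your equivalent of cavities and chance movements is the shortfall in IgA+ reads. Should shallow libraries lose rare variants, children would seem to acquire targeting of those taxa as they grow. That route is plausible, but I can't promise even the direction.

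What we do know is that the depth gap between paired fractions can influence the index after rarefying. So write down rel_depth = log2(IgA+ reads / IgA− reads) first, plot it against age, and test it by PERMANOVA. Build each curve from index ~ age + rel_depth + batch + sex + clinic. Because real coating differences could also produce imbalance, compare rel_depth with sorted cell counts and the IgA+ percentage, and show both adjusted and unadjusted curves.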